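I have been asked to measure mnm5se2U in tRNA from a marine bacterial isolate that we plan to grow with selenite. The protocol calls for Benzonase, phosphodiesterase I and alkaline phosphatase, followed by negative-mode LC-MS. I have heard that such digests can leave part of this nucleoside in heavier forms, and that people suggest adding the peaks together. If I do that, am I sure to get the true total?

No, I can't promise that. Summing is the first thing worth trying, and it needs its own checks.

What is established comes from E. coli tRNA in negative mode. There, a few percent of this family of nucleosides survives extensive digestion as a dinucleotide, and an unknown portion turns up as an unidentified +154 Da product, likely made during the digestion. Calibrating the free nucleoside misses both. My isolate is a different organism, so this gives me a reason to look before trusting my counts.

My first job is a full-scan run of one digest, alongside an enzyme-only blank. With selenium-80, I need m/z 350.026 for the free form, 656.051 for the dinucleotide and 504.0, initially ±0.2, for the +154 product. I'll search every retention time. A real candidate should show the selenium isotope pattern, give modified-base fragments and be missing from the blank. Finding hardly any dinucleotide won't excuse me from examining 504.0.

Negligible extra forms would let me calibrate normally. With appreciable ones, a detection-only report remains workable, but I would attempt a total as follows.

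First, I calculate total = A(free)/R(free) + A(dinucleotide)/R(dinucleotide) + A(+154)/R(+154), where A is peak area and R is response per mole. A nucleoside standard gives me only the first R. Setting the others equal to it is an assumption that makes my answer semiquantitative.

Second, I repeat the digestion with different enzyme doses and times. A total that drifts is one I can't yet rely on.

Third, I put a known quantity of modified oligonucleotide through the procedure and see how much comes back. Adding free nucleoside would bypass the cleavage I need to test. If recovery is poor, I'll have to validate another digestion.

I will tell the group to expect a lower bound from the free nucleoside, with no standard correction applied. All three ions stay in the method, and I'll claim a total only once the extra forms prove negligible or are accounted for.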